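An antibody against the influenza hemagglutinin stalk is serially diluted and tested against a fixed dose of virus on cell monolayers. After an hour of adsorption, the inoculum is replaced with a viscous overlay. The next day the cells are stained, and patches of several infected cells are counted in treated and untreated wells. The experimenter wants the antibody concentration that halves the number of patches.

A patch is counted only if virus both enters and spreads. Therefore, count = infectious units × P(entry) × P(sufficient spread, given entry). Antibody removed with the inoculum acts mainly on the first probability, yet a stalk antibody's potency can come mostly from the second. Removal can then inflate the EC50 roughly tenfold, while skipping preincubation changes little. So put the full antibody concentration in the overlay, and fit 100 × (1 − treated/untreated) against log concentration. The evidence is narrow, so confirm that overlay-only dosing matches continuous exposure before dropping preincubation.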